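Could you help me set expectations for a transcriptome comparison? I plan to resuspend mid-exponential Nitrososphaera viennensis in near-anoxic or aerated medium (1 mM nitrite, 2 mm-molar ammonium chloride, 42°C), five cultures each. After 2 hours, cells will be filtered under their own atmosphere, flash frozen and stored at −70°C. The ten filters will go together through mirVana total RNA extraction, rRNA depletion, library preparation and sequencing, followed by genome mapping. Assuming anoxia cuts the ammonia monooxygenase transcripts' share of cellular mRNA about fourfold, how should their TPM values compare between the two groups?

I start from the fact that TPM measures a transcript's share of the counted pool. The assumed fourfold fall is already a change in share, so it should carry through even if total mRNA per cell also falls during anoxia.

If the answer came out wrong despite good RNA quality and agreeing replicates, I would look first at harvesting, since those checks cannot reveal a consistent change on the filter. Reoxygenation would have to last long enough for substantial new transcription to erase the difference. With each group filtered under its own atmosphere and flash frozen, I see little opportunity for that.

Next I would ask whether extraction or library preparation had degraded or lost transcripts in a way that resembled anoxia. Some loss is certain, but all ten filters are processed together, and I am comparing the same sequences between groups, so those biases should largely cancel. To create or hide this effect, processing would have to change the relative recovery of ammonia monooxygenase transcripts severalfold in just one group, and nothing here suggests that. Decay inside the anoxic cells before harvest is part of the biological response.

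Finally, I would check the denominator. Variable amounts of residual rRNA, or stable noncoding RNAs that persist while mRNA declines, could shift all the mRNA values if included. Calculating TPM over protein-coding genes removes that influence and matches the quantity in your assumption.

I therefore expect amoA, amoB and amoC together to have about one quarter of the TPM in near-anoxic cultures that they have in aerated ones, a log2 fold change near −2. For illustration, a combined 40,000 TPM would become roughly 10,000, although individual subunits and amoC copies may differ. That describes their share of mRNA, and the fall in copies per cell could be larger.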